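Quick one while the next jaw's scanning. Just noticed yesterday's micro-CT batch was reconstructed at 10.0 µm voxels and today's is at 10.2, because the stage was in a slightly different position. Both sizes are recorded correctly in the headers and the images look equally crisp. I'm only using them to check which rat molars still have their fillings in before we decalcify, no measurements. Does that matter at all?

No, it doesn't matter. A 2% difference in voxel size won't affect whether you can see that a filling is present. Moving the stage slightly changes the magnification, and since the headers record that correctly, both batches are at the right scale. There's no need to rescan, reconstruct again or resample.

Go ahead and score the two batches together, then decalcify as planned.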